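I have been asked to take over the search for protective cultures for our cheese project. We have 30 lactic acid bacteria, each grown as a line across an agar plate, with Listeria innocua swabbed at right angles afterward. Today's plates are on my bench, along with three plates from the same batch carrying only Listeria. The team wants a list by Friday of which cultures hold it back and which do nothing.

Most people would lay a ruler beside each line and measure to the first Listeria growth. That assumes inhibition is always strongest nearest the producer. But Klebsiella can grow beside Streptomyces on ISP7 and still be inhibited farther off. I don't know whether dairy cultures ever do this, and stopping at the first growth would never tell me.

So I will inspect every streak from end to end. First I need the three Listeria-only plates to be uniform along their streaks, and their differences will show how much thinning to ignore. Then I will mark normal, weak and missing growth on each test plate, measured from the producer's edge. End minus start gives each length, with weak and missing stretches added up separately.

Any culture with better growth nearby than farther away stays on my list. I will retest it with a fresh 0.5 McFarland suspension, swabbed evenly in the opposite direction. A shortage of cells would follow my hand, while inhibition should keep its position. Only full-length matches to the controls go down as inactive on this agar.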